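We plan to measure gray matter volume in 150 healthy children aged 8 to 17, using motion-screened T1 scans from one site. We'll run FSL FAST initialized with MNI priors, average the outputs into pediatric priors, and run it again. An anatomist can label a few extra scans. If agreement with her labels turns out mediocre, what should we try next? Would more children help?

Before recruiting, notice that all your first-pass fits begin from one borrowed assumption. A model given a wrong input tends to compensate through whatever it is allowed to adjust, and repeating the fit on more subjects repeats the error. In NMR binding measurements, forcing free and bound protein to share a signal decay rate can make the fit underestimate how much is bound, while still matching the data well.

Your imposed input is the MNI atlas, and your tissue labels do the adjusting. In healthy adults, MNI priors can bias FAST through initialization alone, apparently toward excess white matter and too little gray, and averaged priors retain some of this. You might therefore undercount gray matter and blame the sample size. For children this is a suspicion that needs testing.

I would rebuild the priors from segmentations made with none. Split the children into two five-year bands, make a template for each, and average the warped partial volume maps by tissue. Resegment with `-A` and `-a`, plus `-P` to keep the new priors active through final classification. On your anatomist's held-out scans, compare this with your original pipeline and with prior-free FAST. Adopt the rebuilt priors if gray matter overlap improves and the signed volume error shrinks.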